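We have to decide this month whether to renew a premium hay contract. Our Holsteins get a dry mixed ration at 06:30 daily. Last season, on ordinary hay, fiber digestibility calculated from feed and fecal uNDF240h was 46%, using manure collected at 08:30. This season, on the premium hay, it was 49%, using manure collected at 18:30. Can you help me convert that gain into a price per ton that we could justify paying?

Don't price it yet, because collection time could explain the whole gain. With your feeding routine, fecal uNDF240h and calculated fiber digestibility tend to be lowest 0–4 hours after feeding and near their peak at 12 hours. That handicaps the ordinary hay and flatters the premium hay, each by perhaps one to three points, a range too uncertain to use as a correction. Feed both hays again and sample for three days at 14:30, or average 18:30 and next-day 06:30 samples. Evidence for these times is slim, so check several cows against round-the-clock composites.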